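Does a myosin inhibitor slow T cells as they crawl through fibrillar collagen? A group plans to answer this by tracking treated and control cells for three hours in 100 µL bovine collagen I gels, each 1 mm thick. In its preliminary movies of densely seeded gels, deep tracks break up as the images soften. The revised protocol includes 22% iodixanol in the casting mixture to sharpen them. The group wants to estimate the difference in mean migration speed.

A track measures crawling only if the cell moves through a stationary network. That network forms when warmed collagen molecules assemble into fibrils. Iodixanol inhibits assembly for as long as it is present, and 3% can be enough to prevent a gel. At 22%, expect the software to track cells sinking and drifting in liquid. Both groups could then show similar speeds whatever the drug does.

Could a lower dose work? The index follows approximately n = 1.335 + 0.0016c, where c is percent iodixanol w/v. Reaching the cells' index of 1.37 requires c = 0.035/0.0016, or about 22. Even the inhibitory 3% gives only 1.340, so no useful compromise exists. Covalent crosslinking would allow premixing, but might not provide the fibrils this question concerns.

It follows that assembly must come first. Neutralize collagen on ice at 1x salt, add cells without iodixanol, and cast. Incubate for 30–60 minutes at 37°C, until the gel is turbid and withstands tilting.

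Iodixanol must now enter by diffusion from an isotonic overlay. The time required is roughly t = L²/D, for thickness L and diffusivity D, or an estimated hour here. A 300 µL overlay on a 100 µL gel leaves one quarter of the concentration deficit after each equilibration. An initial 22% overlay and two replacements therefore give 22 × (1 − 1/64), or about 21.7%. Fine-tune by refractometry and deep image sharpness. Because diffusion also runs outward, retain iodixanol throughout filming.

This reasoning does not prove that formed fibrils tolerate the soak. Test untreated, soaked and premixed cell-free samples mechanically, since clarity cannot distinguish a matched gel from a liquid. Confirm that soaked gels hold for the full recording and that T cells remain viable and polarized.

Finally, soak both groups identically, calculate each speed as path length divided by elapsed time, and compare means across independent gels.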